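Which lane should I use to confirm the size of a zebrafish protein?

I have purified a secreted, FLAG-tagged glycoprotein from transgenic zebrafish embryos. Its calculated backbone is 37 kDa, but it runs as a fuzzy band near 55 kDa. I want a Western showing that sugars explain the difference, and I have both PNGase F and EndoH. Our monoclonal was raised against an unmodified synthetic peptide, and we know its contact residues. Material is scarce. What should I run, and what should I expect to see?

Best answer: The usual first attempt is to digest with PNGase F, probe with the monoclonal and expect a strong, crisp band. Depending on where your antibody binds, that could spend your sample on an empty lane.

PNGase F leaves negatively charged aspartate wherever it removes a glycan from asparagine. Your antibody can bind without sugar, but its immunizing peptide presumably contained asparagine, so the digested protein may be a different target. I would proceed like this.

1. Most importantly, mark every glycosylation site in or next to the full epitope. Count positions between the contacts, because a charge there could interfere too.
2. If an occupied site sits among the contacts, expect weak or absent signal until you have shown binding after digestion. Sketch a dashed band at 37 kDa, labelled as protein that is present but may go undetected.
3. Include untreated and EndoH lanes. EndoH leaves the asparagine and one sugar, so detection may persist. Mostly complex glycans will barely shift, while a mixture can smear from 55 kDa almost to backbone size. Check this in your embryo material, since glycans vary with the producing cells.
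4. Split each digest between your blot, a total-protein stain and a duplicate anti-FLAG blot. Add an enzyme-only lane, because PNGase F runs near 35 kDa and could pass for your product.
5. Read any blank against those controls. A stained product with FLAG signal means that your monoclonal has lost recognition. If both blots are empty, check transfer. If the stained product is also gone, suspect sample loss.
6. If you need the cause, compare binding to two synthetic epitope peptides, one with asparagine and one with aspartate at the site.

Evidence for this failure is limited, and the charge mechanism is plausible but unconfirmed. Some antibodies improve after digestion, and distant epitopes or polyclonal sera are much less at risk. Either way, the FLAG blot should answer your size question.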